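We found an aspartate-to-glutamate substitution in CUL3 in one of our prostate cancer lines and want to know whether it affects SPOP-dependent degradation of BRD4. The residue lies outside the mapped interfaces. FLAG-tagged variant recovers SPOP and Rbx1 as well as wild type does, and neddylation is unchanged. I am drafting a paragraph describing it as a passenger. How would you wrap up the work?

Hold that paragraph. Even a mild substitution can spare assembly yet impair degradation, apparently by weakening SPOP's grip on substrate. The evidence is thin, so test yours directly.

Express vector, wild type or variant at matched levels and measure BRD4. Then briefly inhibit the proteasome to equalize BRD4, pull down SPOP, and compare BRD4 recovered per SPOP.

Next, knock down CUL3 and SPOP separately in your line and several wild-type lines. Weaker binding, together with BRD4 rising only in controls despite effective knockdown, would argue against neutrality.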